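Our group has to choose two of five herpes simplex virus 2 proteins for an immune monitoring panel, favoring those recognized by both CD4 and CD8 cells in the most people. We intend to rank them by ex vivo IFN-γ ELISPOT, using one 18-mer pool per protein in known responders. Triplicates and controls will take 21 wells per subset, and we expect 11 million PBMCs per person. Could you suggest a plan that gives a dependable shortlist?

Your ranking depends on neither subset being undercounted. Two conventional depletions would need 21 million cells at 500,000 starting PBMCs per well, and thinning the wells risks missing modest responses. One anti-CD8 separation needs 10.5 million. With known responses to this virus, the captured CD8 cells give approximately the same signal as CD4-depleted PBMCs. Captured CD4 cells fall well short, so keep the separation in this direction.

Rotate each sample for 20 minutes at 4°C with about five washed M-450 anti-CD8 Dynabeads per expected CD8 cell. Separate magnetically, save the free cells for CD4, and rinse the bound cells twice without detaching them. Use 1 ml per 5 million starting PBMCs for each fraction, and incubate 100 µl per well for 24 hours.

Above all, supply each peptide at 3.3 µg/ml for CD8 and 0.33 µg/ml for CD4. Either dose applied to both could make a protein seem to engage only one subset.

Before counting borderline responses or changing beads, check bound cells against CD4-depleted PBMCs, as agreement there is unproven. Rank the proteins by how many donors clearly exceed their DMSO controls in both fractions, and take the top two.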